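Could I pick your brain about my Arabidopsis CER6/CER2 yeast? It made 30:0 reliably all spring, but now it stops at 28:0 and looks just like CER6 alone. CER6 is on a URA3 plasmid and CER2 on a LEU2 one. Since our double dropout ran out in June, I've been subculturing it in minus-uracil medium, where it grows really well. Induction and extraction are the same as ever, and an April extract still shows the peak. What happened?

Most likely your yeast has lost the CER2 plasmid. Minus-uracil medium contains leucine, so nothing has selected for the LEU2 plasmid since June, and cells without it can take over while growing beautifully. That leaves CER6 alone, which stops at 28:0. The April extract shows that detection is fine.

To confirm, plate equal dilutions, about 200 cells each, on minus-uracil and on minus-uracil, minus-leucine plates, and count after two or three days at 30°C. Few or no colonies on the double dropout settles it.

Meanwhile, streak a pre-June glycerol stock onto double dropout. If you have none, retransform with both plasmids, which is safer than rescuing survivors from a long-passaged culture. Do the same if the plate counts match, since the marker may have persisted without working CER2. Induce three colonies beside a CER6-only control, and freeze those that make 30:0 in 15 to 20% glycerol at -80°C.

Keep both selections on throughout, including induction, and start each experiment from a fresh streak. You needn't wait for premix: use 6.7 g/L yeast nitrogen base without amino acids, 2% sugar and whatever else your strain requires, leaving out uracil and leucine. Any measurements made with this culture since June will need repeating, as even those showing 30:0 may underestimate it.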